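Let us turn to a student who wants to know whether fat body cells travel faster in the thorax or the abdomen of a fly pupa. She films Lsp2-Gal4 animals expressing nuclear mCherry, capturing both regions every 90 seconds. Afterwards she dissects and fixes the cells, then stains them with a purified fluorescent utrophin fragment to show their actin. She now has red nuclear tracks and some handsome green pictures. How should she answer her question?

Ordinarily you would take the tracks at face value, and the weakness of that habit is that an actin label can change the movement you are measuring. You may have sat up at the word utrophin. When Lsp2-Gal4 drives Utrophin-GFP in these cells, they slow down and build an unusually stable meshwork. GMA-GFP shifts their speed too, without that visible warning. This is why we prefer LifeAct-GFP for live work in this system.

But ask yourselves when her probe first met actin. The movie was over, and the cells were fixed. A stain added then cannot change how far they had travelled, so her tracks stand, and she has no reason to build another fly line.

She should simply carry on. She corrects tracking mistakes, keeps nuclei followed for 90 minutes or longer, and divides distance along each path by elapsed time. She then calculates a thoracic mean and an abdominal mean for every animal. The average of those paired differences, with its confidence interval, answers her question.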